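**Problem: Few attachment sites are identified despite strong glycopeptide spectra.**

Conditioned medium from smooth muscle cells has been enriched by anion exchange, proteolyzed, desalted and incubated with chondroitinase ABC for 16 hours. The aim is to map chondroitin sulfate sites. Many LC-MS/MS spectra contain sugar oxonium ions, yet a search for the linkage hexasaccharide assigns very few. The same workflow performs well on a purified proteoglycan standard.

**Likely cause:** DNA and RNA from the medium have co-eluted with the glycosaminoglycans and inhibited the chondroitinase. The dominant product can then be an octasaccharide, which falls outside the search. A clean standard does not test for this.

**Diagnosis:** Look for precursors 379.1115 or 459.0683 Da heavier than the expected glycopeptides. Repeat the search with serine additions of 993.2809 + 379.1115n + 79.9568s Da, taking n as zero to four surplus disaccharides and s as the number of sulfates. Include optional sialic acid (291.0954 Da).

**Remedy:** Remove nucleic acids ahead of the lyase.

1. Dissolve the desalted fraction in 50 mM Tris-HCl, pH 8.0, 2 mM MgCl2 and 1 mM CaCl2.
2. Add benzonase and hold at 37 °C for two hours.
3. Inactivate by heating and wash by ultrafiltration.
4. Digest the retained material with chondroitinase ABC.

**Confirmation:** Support for this cause comes from a narrow range of samples, so include a control lacking benzonase. Combine charge states, adducts and sulfate losses for each length. A shift toward hexasaccharides with treatment supports the diagnosis.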